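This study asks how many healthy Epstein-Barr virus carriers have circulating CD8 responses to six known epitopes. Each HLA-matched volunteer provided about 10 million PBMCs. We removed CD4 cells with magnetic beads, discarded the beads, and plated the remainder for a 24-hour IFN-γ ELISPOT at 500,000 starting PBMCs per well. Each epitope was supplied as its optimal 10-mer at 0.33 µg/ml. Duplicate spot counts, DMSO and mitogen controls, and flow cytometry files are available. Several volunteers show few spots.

A quick tally at this dose would mislabel some responders as negative if the peptides were overlapping 18-mers. CD8 responses to those longer peptides weaken below about 3 µg/ml and can disappear at a tenth of that. A screen of both subsets with 18-mers would call for one anti-CD8 separation, with the bead-bound cells tested at 3.3 µg/ml and the unbound cells tested for CD4 responses at 0.33 µg/ml.

Our peptides, however, are optimal 10-mers. They fit HLA class I without trimming, and such peptides generally remain active at the dose used. There is also no CD4 endpoint competing for cells. We will therefore analyze the existing counts in the standard way.

1. We will confirm CD4 depletion from the flow cytometry files and inspect the well images for artifacts.
2. We will exclude samples whose mitogen control failed or whose DMSO background exceeds the laboratory's established limit, and report those exclusions.
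3. For each epitope, we will average the duplicate wells and subtract that volunteer's mean DMSO count.
4. We will express the difference as spots per 500,000 starting PBMCs, with no adjustment for peptide dose.
5. We will apply the laboratory's existing positivity rule, which requires both a minimum net count and a minimum ratio to background, identically to all samples.
6. We will report the proportion of evaluable volunteers responding to each epitope and to at least one, with 95% binomial confidence intervals. Response sizes will be summarized by their median and range.

Volunteers with valid controls and counts below the threshold will be recorded as having no detectable IFN-γ response to these six epitopes under the assay conditions. They may still recognize other parts of the virus. Their low counts alone give no reason to draw more blood or change the separation.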